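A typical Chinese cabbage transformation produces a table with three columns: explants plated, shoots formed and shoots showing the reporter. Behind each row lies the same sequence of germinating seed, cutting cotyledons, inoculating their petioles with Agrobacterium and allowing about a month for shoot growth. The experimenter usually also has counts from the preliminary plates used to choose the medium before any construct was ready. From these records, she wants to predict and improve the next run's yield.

A forecast from the preliminary plates could be about twofold too high, because infection itself reduces regeneration.

Let N be the number of explants, R their uninfected shoots per explant, s the fraction of that yield retained after infection, and p the fraction of shoots that are positive. Then:

Expected positive shoots = N × R × s × p.

Preliminary plates maximise R, whereas the run depends on R × s, which can peak at higher NAA. Therefore, titrate NAA upward on inoculated explants at constant cytokinin.

R × s also depends on the donor seedlings' history. Germinating them on 50 µM tenoxicam, a suppressor of plant immunity, can multiply it by roughly 1.4. For treatment during co-cultivation or shoot induction, expect a multiplier near one. Therefore, add it to the germination medium only.

That gain is thinly established, so estimate it locally by dividing treated by solvent-control shoots per infected explant, using three replicates of 50. Uninfected controls supply R. Finally, the formula counts shoots, so track source explants and genotype before claiming independent events.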